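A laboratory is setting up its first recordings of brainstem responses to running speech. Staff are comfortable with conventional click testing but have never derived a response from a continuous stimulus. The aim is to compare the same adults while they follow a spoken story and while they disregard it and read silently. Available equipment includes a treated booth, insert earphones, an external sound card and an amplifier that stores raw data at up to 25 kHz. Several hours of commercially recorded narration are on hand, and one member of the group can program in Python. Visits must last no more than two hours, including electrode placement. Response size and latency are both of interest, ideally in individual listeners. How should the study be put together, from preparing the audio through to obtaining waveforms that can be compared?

Use peaky speech, which is narration resynthesised with aligned glottal pulses, and derive responses by deconvolution. Polonenko and Maddox's Python code is freely available. Choose one narrator, preferably low-pitched, shorten pauses to 0.5 seconds, and cut level-matched segments of about a minute. Present at 65 dB SPL, inverting polarity on alternate segments.

Record from the vertex to the earlobes, with a forehead ground, at 10 kHz or more and a high-pass near 1 Hz. Send start and end triggers through a spare sound card channel to correct clock drift, which otherwise smears the response.

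Allow 30 minutes for setup and clicks, 40 per condition and 10 for breaks. Use identical passages in both conditions, since response size varies between stories. Alternate five-minute blocks, counterbalance order, and test comprehension of both story and reading. Match posture and gaze, since neck tension changes the noise.

Filter the continuous EEG causally at 30 to 2,000 Hz, then zero it during pauses over 490 ms. These evoke attention-dependent cortical responses that can smear into a baseline shift and mimic a brainstem effect. Deconvolve against the pulse train, downweight noisy segments, and subtract the tubing delay. The shift's size is uncertain with one talker, so plot long negative lags with and without zeroing. Once baselines agree, measure wave V, near 6 to 8 ms, and bootstrap segments for individual confidence intervals. Expect clear waveforms in most listeners, although any attention difference may be undetectable even across the group.

If the speech must remain unaltered, use an auditory nerve model as the regressor, still zeroing long pauses. Either way, pilot first with a clamped-tube run to exclude artefact.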